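People who stain bacterial films take it for granted that the dye ends up in the ethanol they measure. I've been reading that some films keep an extra share, possibly through denser cell attachment, so real differences vanish until acetic acid extracts the rest. The general trouble is deciding in advance which fraction holds the target.

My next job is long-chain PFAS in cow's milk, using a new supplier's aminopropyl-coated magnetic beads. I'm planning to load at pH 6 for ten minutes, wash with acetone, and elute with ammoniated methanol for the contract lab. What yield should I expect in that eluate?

I too have picked my fraction in advance. My basic eluate is their ethanol, and my wash is their unread vial. The direction differs, though. Their dye comes off too late, while my PFAS might come off too soon, so a second, stronger elution wouldn't help. I suspect a low yield, making the milk seem less contaminated than it is.

My reason is a related sorbent, the amine-coated magnetite Fe3O4-PSA. It sheds long-chain PFAS into plain acetone in 30 seconds, probably leaving little for base. An amine coating evidently doesn't guarantee the behaviour of a weak anion-exchange cartridge.

For my beads that remains a suspicion. I'll run spiked milk and blanks, collect every fraction, and add labelled standards after elution. If the acetone carries the PFAS, I'll defat before loading and send the acetone to the lab in fluoropolymer-free vials.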